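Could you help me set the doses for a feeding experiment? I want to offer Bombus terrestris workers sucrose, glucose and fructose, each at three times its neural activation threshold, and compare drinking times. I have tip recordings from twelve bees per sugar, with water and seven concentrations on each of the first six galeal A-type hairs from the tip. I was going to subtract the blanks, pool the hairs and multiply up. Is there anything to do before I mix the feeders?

Your counts come from hairs responding to both the sugar and the water carrying it. Hairs 4–6 give more water spikes, and sorting won't distinguish them from the main sugar neuron's. Even nonstimulating sugars silence that activity above about 10 mM. If yours do too, subtraction removes spikes that are no longer there and can inflate the thresholds. Tripling them then triples the error in millimolar terms. Adding position to the model won't repair this.

Build your doses from hairs 1–3 of every bee.

1. Verify from your blanks that these are the quiet hairs, since the pattern isn't widely replicated. A lactose series will show how their background changes.
2. Tally spikes from 0.1 to 1.1 seconds after contact, omitting the extra one in pairs closer than 2.5 ms.
3. For each sugar, fit `spikes ~ factor(concentration) + (1|bee) + (1|bee:hair)`.
4. Find the lowest step significantly above water after multiplicity correction, and note the step below.
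5. Triple that threshold and pilot the feeders, because behavioral detection may not match these hairs.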